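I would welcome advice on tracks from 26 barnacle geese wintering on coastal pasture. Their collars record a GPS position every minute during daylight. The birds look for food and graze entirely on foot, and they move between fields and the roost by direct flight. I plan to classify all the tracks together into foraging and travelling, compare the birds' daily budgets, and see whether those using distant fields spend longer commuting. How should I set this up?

An ordinary pooled hidden Markov model with two movement states suits these data. That model misleads when animals search both tightly within patches and loosely around them, because the looser movement can be counted as transit, more in some individuals than in others. Your geese search on foot and commute by air. Even a widely wandering grazer is far slower than a flying goose, so there is no intermediate search for transit to absorb. You have no need for a second search state.

1. Remove impossible positions and put the tracks on a regular one-minute grid. Treat each bird's day as a separate sequence, so that no step spans the night.
2. Mark time at the roost and intervals with unreliable locations as known states, keeping them out of the foraging total.
3. Calculate step lengths and turning angles. Fit two movement states across all birds, with gamma steps and wrapped Cauchy angles of mean zero. Try about 25 sets of plausible starting values and retain the converged fit with the highest likelihood.
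4. Label the short-step state as putative foraging and the long, directed state as transit.
5. Decode the tracks and map them, as you would for any fit. Transit should join fields to one another and to the roost. An occasional middling step is expected when a minute includes takeoff or landing.
6. Divide each bird's time in each state by its reliably observed daylight time. Then relate daily commuting time to field distance in a mixed model with a random intercept for bird, allowing for the hours observed.

You can read differences in transit as differences in commuting. Bear in mind that positions alone separate grazing poorly from preening or resting in a field, so you would need accelerometers or direct watches to turn the slow state into actual feeding time.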